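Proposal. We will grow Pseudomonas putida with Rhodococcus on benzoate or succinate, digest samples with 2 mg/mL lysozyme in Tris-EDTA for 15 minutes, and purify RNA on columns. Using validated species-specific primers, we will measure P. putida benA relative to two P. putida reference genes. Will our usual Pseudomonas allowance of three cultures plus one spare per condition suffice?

Review. Cross-amplification would be most readers' concern, but the validated primers dispose of it.

More interesting is the use of one mild digestion on two unequal targets, since the less sensitive may contribute nothing and appear inactive. Rhodococcus may well stay shut here. Reliable recovery of its RNA takes 40 mg/mL lysozyme for an hour at 37 °C, without detergent, before the column, and spare cultures would be no substitute.

To mislead you, though, the missing RNA would have to enter your calculation. Both target and references come from P. putida, which this treatment opens, so their ratio is unaffected by how much Rhodococcus lyses. Keep the digestion and the four cultures per condition.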